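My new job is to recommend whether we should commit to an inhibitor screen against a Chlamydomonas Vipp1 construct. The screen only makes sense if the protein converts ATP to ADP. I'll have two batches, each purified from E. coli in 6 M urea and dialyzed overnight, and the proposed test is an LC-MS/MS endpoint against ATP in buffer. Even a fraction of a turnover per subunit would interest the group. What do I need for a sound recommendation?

A rushed answer could credit Vipp1 with making ADP that was there from the start, and send us screening for inhibitors of a reaction that never happens. Synechocystis PspA can show ATP and ADP traces after this same preparation with no ATP added. I don't know whether Vipp1 does, and ATP in buffer can't tell me. Above all, I need protein that never receives ATP, so I'll set some aside from both batches.

First, I'll make fresh reagents and extract a single and a double portion of each batch in replicate, with plain buffer beside them. Once a solvent injection comes up clean, I'll run these before any standard or reaction touches the column.

Second, I'll spike those extracts with a little ATP and ADP. If I can't see the additions, an empty trace means nothing, and I'll repeat with better sensitivity.

Third, I'll read the pattern. Nucleotide in the blanks means that I must remove contamination and redo the check. Signal above the blanks that rises with the portion means that the preparation contains it. That wouldn't prove it came from E. coli, but I'd have to measure every future batch. A batch with nothing in its unspiked extracts can go uncorrected.

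Fourth, I'll incubate protein with ATP, the same batch without ATP, and ATP alone. Buffer blanks will sit among the reactions during extraction and in the injection queue, where they can catch transfer from ATP-rich samples.

Fifth, I'll deduct the ATP-only ADP and express the remainder per mole of protein. If the preparation's own ADP matters, my first attempt at correction will be to deduct that too, also per mole. The result is a net gain, blind to new nucleotide merely swapping with old.

I'll recommend developing the screen only if both batches give a net ADP gain clearly beyond replicate scatter, with clean buffer blanks.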